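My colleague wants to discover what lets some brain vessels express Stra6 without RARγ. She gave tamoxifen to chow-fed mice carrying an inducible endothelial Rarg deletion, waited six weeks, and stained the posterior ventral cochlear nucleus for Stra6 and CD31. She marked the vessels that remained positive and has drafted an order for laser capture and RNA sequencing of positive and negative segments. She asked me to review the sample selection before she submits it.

The selection assumes that a positive vessel never needed RARγ. However, vitamin A in chow induced Stra6 before deletion, and that expression can remain for weeks. She could end up sequencing vessels that simply started with more of it.

She should choose samples from mice whose receptor was deleted before induction. Put dams on vitamin A-free food from embryonic day 14, and wean pups onto it while monitoring health. At four weeks, give knockouts and Cre-negative littermates 2 mg tamoxifen intraperitoneally daily for three days. Supply 14,000 IU/kg vitamin A at five weeks, leaving some of each genotype depleted, and collect at six.

Depleted vessels should stain little, and refed controls should match continuously supplemented animals. She should then score strongly stained vessel length as a percentage of CD31-positive length, subtracting each genotype's depleted value. Sequencing is warranted if knockout vessels gain Stra6 despite confirmed deletion. If they do not, her original positives reflect either leftover protein or a separate maintenance mechanism, which staining alone cannot distinguish.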